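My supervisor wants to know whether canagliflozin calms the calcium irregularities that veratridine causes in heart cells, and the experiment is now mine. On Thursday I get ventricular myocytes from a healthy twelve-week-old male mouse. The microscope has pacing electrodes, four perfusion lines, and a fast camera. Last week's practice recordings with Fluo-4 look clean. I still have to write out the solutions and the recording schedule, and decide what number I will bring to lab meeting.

These irregularities grow out of repetition. A handful of channels stay open, depolarization lasts longer, and a little more sodium enters on every beat. As it builds, sodium/calcium exchange clears less calcium, until the cell releases calcium without being told to. I therefore need very little channel modification. A micromolar dose taken from clamped, dialyzed cells could be at least a hundred times too much, and canagliflozin cannot rescue an irreversibly overloaded cell.

So Thursday starts with finding the dose. I'll give the cells 30 to 60 minutes in 1 µmol/L Fluo-4 AM, set pacing to 1 Hz at roughly 10% above threshold, keep the illumination low, and acquire at 20 Hz or more. I'll discard any cell that is unstable or already firing on its own.

Then I'll run in 20 nmol/L veratridine and count off-beat peaks. I expect some within a few minutes. If the cells keep shortening toward hypercontracture, I'll dilute it, and if nothing happens, I'll nudge it higher. The figure comes from only one laboratory, and our temperature and bath calcium may shift it. I'll accept a dose once it keeps events going in living cells for the length of a full experiment.

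My four lines will deliver baseline buffer, veratridine, veratridine plus canagliflozin, and veratridine again to the same cell. Each gets three minutes. I'll capture the last 50 seconds without gaps, alongside the stimulator signal, since snapshots could miss events.

For lab meeting I'll show each cell's counts and the fractional suppression, 1 − (mean count in the combination)/(mean count in veratridine only). Even a halving would be a meaningful rescue, provided events return in the last period. Otherwise I might be watching rundown.

I also need canagliflozin by itself on normal transients, and 5 µmol/L tetrodotoxin as a control that should reduce the events. Any claim of selective late current block must wait for separate measurements of late current, peak current, and the exchanger.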